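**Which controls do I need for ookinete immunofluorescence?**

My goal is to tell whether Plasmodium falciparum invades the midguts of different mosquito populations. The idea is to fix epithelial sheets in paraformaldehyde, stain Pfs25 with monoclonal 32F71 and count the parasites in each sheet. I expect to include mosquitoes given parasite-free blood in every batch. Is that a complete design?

**Best answer:** You also need a positive control. In such sheets, 32F71 misses ookinetes, making heavy infections indistinguishable from your negatives. Why is unclear, and the evidence covers only one protocol.

Test your exact procedure on a susceptible, infected cohort during invasion (24–32 hours in Anopheles stephensi), leaving some mosquitoes for day 10 oocyst counts. Plenty of oocysts after empty sheets means the stain failed, whereas finding neither calls for another feed. Use complete Giemsa-stained serial sections to locate parasites until your stain shows ookinetes inside the epithelium and leaves uninfected guts blank.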